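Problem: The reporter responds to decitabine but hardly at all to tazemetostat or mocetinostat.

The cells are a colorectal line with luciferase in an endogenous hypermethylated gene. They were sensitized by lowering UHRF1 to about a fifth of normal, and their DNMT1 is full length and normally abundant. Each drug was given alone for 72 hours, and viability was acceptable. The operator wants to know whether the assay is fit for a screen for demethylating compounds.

Assessment: This is the expected pattern, and the screen can go ahead.

Strong responses to histone-directed drugs alone are a concern in lines with scarce, truncated DNMT1. There, a promoter can stay methylated yet be induced about tenfold or more by EZH2, EED or class I HDAC inhibition, probably because the altered protein recruits repressors poorly. These cells were sensitized through UHRF1 and have normal DNMT1, so that cause is absent. The ordinary reading applies: methylation is holding the gene off, and removing it releases expression. Marginal to moderate responses to the other two drugs do not indicate a fault, and there is no need to raise their doses to force a signal.

Procedure:

1. Plate cells at a density that allows growth throughout treatment, since loss of maintenance methylation only shows as DNA is replicated.
2. Put vehicle wells and decitabine wells on every plate. Match the solvent concentration across all wells.
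3. Add library compounds singly and incubate for 72 hours.
4. Read luminescence and divide each value by the mean vehicle value from the same plate. Repeat any plate on which decitabine fails to separate clearly from vehicle.
5. Set the hit threshold from the spread of your own controls. Fold changes vary with locus and reporter background, so a cutoff from another line may not suit this one.
6. Retest hits in a dose series with a viability readout.
7. Confirm reproducible hits by bisulfite sequencing of the promoter, as in any demethylation screen, and use qPCR to see whether other methylated genes are re-expressed.

Expected outcome: Hits may be very rare. As long as the decitabine controls work, a short hit list is consistent with a selective assay.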